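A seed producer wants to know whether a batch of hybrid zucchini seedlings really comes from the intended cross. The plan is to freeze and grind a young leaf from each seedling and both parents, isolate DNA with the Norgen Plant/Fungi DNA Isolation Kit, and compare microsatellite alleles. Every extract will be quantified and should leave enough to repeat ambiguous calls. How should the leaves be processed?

Most people would start with the prescribed 65°C lysis, reasoning that heat helps open cells and keeps the CTAB detergent dissolved. Consider, though, what produces the final reading:

DNA recovered = DNA in the tissue × fraction released × fraction carried through to the eluate.

The argument for heating concerns release, while the fluorometer sees only the whole product. A step meant to help one fraction could harm the other. Heat might dissolve mucilage that hinders column binding, or DNA might be lost from the hot lysate before binding. Neither explanation has been demonstrated, so the choice has to rest on measured yield.

For equal masses of one leaf powder, the first term cancels. With equal elution volumes, the ratio of concentrations is therefore the ratio of recoveries. In young leaves of Cucurbita pepo, the species to which zucchini belongs, that ratio is about three to one in favor of room temperature with this kit, leaving far more template for repeat calls.

Lyse both parents and seedlings at about 25°C for 10 minutes, and leave every other step alone.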